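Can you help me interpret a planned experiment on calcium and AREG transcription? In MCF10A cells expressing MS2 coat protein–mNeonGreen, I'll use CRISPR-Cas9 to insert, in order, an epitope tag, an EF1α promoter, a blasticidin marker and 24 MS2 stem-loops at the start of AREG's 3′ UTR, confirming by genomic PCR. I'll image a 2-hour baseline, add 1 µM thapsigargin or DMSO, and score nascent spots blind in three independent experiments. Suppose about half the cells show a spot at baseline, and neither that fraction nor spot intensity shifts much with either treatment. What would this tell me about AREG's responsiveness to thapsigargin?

I find it helpful to follow a polymerase along the edited allele. One starting at AREG's own promoter passes through the coding sequence and tag, then enters the cassette. But another can start at the inserted EF1α promoter, transcribe the blasticidin marker and run straight through the 24 stem-loops. The coat protein binds those loops wherever the transcript began, so a spot need not represent AREG promoter activity at all.

How much would that matter? EF1α is strong and constitutive, and any blasticidin selection would favour cells that keep it active. It could readily supply most of the signal, with bursting and detection limits leaving about half the cells positive at any moment. As described, there is no terminator between the marker and the loops. Adding one would not rescue the design, because it would also stop transcripts arriving from AREG. Genomic PCR would confirm the intended insertion without revealing any of this.

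Now I picture the cell receiving thapsigargin. Within minutes, SERCA inhibition lets ER calcium leak out and store-operated entry follows, with ER stress developing afterwards. A dose of 1 µM should be ample, and AREG could well respond. Yet EF1α would keep producing labelled RNA much as before. A large induction might add some signal, but it could be obscured by that background or impeded by the cassette itself.

I would conclude that the flat result tells you essentially nothing about AREG's responsiveness, because the spots most likely report EF1α-driven transcription. I would rebuild the allele with the selection cassette flanked by loxP sites and excise it, or use a promoterless P2A-linked marker with the loops after the stop codon. Meanwhile, intronic RT-qPCR or intronic smFISH for AREG in unedited cells, at roughly 0, 30, 60, 120 and 240 minutes after treatment, would answer the biological question directly.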